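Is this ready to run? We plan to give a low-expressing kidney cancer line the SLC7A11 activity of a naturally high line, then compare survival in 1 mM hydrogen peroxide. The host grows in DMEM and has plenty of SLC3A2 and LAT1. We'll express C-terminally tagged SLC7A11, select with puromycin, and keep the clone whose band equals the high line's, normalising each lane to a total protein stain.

The usual objection, that housekeeping proteins differ between lines, is answered by your total protein stain. My concern is that you are introducing a new claimant for something already in use. Whatever its rivals hold, it can't have, so it may be present and still accomplish little.

In peptide identification, for instance, a correct sequence can be in the search database yet go unreported, because near-identical wrong entries win its spectra.

Your claimant is SLC7A11, which needs SLC3A2 to get to the membrane, as LAT1 does. Plentiful SLC3A2 isn't necessarily free SLC3A2. This is probably why engineered lines tend to import less cystine than natural ones with equal bands. Your "high" clone could be functionally moderate, which could reverse your conclusion: at that peroxide dose, about five times a low line's uptake can protect, while about nine times can increase death.

Change the selection step before you start. Keep several clones, including some that clearly overshoot on the blot. Measure [14C]cystine uptake at 5 µM cystine alongside the parent and the high line, within the linear time range, with erastin to check specificity. Do this without peroxide, which itself raises uptake. Then take forward the clone whose background-corrected counts per cell match the high line's, however excessive its band appears.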